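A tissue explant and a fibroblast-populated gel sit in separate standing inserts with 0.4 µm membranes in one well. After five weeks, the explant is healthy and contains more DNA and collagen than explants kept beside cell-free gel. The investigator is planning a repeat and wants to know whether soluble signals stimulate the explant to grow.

Verify that the tissues stayed apart before crediting soluble signals.

Question 1. Why are the membranes insufficient assurance?

Fibroblasts can turn up in an adjacent insert in roughly three weeks, by an unknown route. They bring DNA, deposit collagen and resemble native outgrowth, while the explant may remain healthy.

Question 2. How should the repeat be run?

Most importantly, give the fibroblasts a stable fluorescent label, since dyes fade with division. Inspect the floor, insert walls and explant weekly. At harvest, image before rinsing, then look for the label in the explant and its surface layer, with source gel and unexposed explants as controls. Also pair some gels with empty inserts, although a clean blank cannot clear the other wells.

Question 3. What can then be concluded?

Crossover rests on limited microscopy, and labs differ in what they find, so count your own affected wells and calculate the effect with and without them. A benefit reproduced by filtered conditioned medium supports soluble signaling. Without verification, conclude only that co-culture helped and contact remains possible.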